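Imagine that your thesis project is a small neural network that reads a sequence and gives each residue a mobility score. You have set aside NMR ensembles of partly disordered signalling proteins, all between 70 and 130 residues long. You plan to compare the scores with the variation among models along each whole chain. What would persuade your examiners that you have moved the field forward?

Most of you will say a positive correlation. But I can get one with three numbers. I run PSIPRED and write 1 for helix, 2 for strand and 3 for coil. On proteins like yours, even IUPred, DISOPRED3 and PROFbval fail to do significantly better. So my three numbers are your opponent.

Here is the contest. The target is each residue's RMSD, averaged over sliding 10-residue windows that you superpose one at a time. For every protein, take your Spearman correlation with that target and subtract mine. Show your examiners the median difference, its confidence interval and a Wilcoxon signed-rank test. Adjust for predicted disorder and distance from the chain ends too, because this contest hasn't been weighed directly against those adjustments.

And don't expect perfection. CABSflex is handed the experimental structure and manages a median of roughly 0.7, so make that your upper reference.

If you can't beat me, claim no advantage. If you clearly can, write that you rank ensemble spread better, and stop there.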